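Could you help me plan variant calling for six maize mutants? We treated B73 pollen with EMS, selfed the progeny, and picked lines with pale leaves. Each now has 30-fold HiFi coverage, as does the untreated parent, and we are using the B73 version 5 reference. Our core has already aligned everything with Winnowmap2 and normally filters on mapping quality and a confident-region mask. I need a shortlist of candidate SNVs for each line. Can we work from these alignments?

Yes, use them. Repetitive plant genomes cause particular trouble when the sample contains sequence that the reference lacks. Reads from it land confidently on related repeats and produce false variants despite masking, and in that setting minimap2 is the better starting choice. Your mutants are B73 mapped to B73, and EMS mainly causes point changes. Nearly every read has a proper home, so there is no reason to realign or to run simulations tracing read origins.

1. Call all seven samples with GATK HaplotypeCaller at ploidy 2, retaining the core's mapping-quality filter and mask.
2. Drop calls whose quality by depth is under 2, or under 5 for one-base indels.
3. Subtract variants present in the untreated parent. This removes differences between your stock and the reference, along with many shared artifacts.
4. Prioritize G-to-A and C-to-T changes that alter proteins or splice sites, requiring homozygosity where the phenotype is recessive.
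5. Confirm the best candidates by Sanger sequencing and check that they segregate with pale leaves.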